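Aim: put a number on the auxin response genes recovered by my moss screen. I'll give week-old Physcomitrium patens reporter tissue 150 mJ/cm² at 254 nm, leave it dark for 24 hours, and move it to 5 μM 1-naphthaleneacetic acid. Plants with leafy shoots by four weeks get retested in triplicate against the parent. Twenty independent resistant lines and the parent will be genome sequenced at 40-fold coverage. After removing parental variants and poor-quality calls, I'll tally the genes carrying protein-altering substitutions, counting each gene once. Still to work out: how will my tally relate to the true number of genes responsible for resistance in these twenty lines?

The comparison assumes that a resistant line differs from its parent mainly by the mutation causing resistance. Subtracting parental variants cancels the shared background, but the parent was never irradiated, so every other UV-induced change survives the filter. Selection carries these passengers along with the causal mutation. Retesting confirms the phenotype and deep coverage confirms the variants, but neither links one to the other.

For the tally to be accurate, passengers would have to alter much less than one protein per line. The genome is roughly 500 Mb, and roughly 5% of random substitutions might change a protein. Even 20 substitutions per line would therefore add about one passenger gene for each causal hit. At a rough but plausible burden of 100 to 1,000 substitutions, each line contributes 5 to 50 altered genes, while its resistance probably comes from one.

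Counting each gene once widens the gap. Causal mutations should recur in a few targets, such as the Aux/IAA repressors, and collapse into a few entries. Passengers mostly hit different genes and accumulate with every line sequenced.

An opposing error arises because causal deletions, insertions and regulatory changes escape a tally of substitutions. This could remove only about one true gene per line, far too few to offset the passengers, although it can leave a line with entirely innocent candidates.

The tally will therefore greatly overestimate the true number, probably by tenfold or more: roughly a hundred to a thousand genes, against at most about twenty causal genes and quite possibly a handful. A defensible count requires including other variant types and identifying genes hit in independent lines more often than their length and the mutation burden predict. Those candidates can then be confirmed by recreating the alleles in the parent or repairing them in the mutants, with unexplained lines reported separately.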